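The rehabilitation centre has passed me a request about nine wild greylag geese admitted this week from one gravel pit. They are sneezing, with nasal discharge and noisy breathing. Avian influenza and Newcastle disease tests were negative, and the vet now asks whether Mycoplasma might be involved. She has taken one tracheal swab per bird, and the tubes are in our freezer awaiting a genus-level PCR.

Testing airway swabs is the standard approach, and its weakness in geese is that it overlooks most healthy carriers, whose mycoplasmas sit in the cloaca. That matters when the job is to count carriers in a flock that looks well. These nine have respiratory signs, and the question is what is present in the affected airway. The vet has sampled the right place. A cloacal positive would say little about the sneezing, since healthy geese often give one too.

I will go ahead with the tubes I have. After extraction I will run the genus 16S PCR alongside an extraction blank, a positive control and an internal amplification control. Any product will be identified by species-specific PCR or sequencing.

My report will list the result for each bird and name the trachea as the source. It will say that detecting DNA does not establish the cause of illness, and that negatives do not exclude carriage elsewhere in the body. Meanwhile the vet should keep looking at other causes, including aspergillosis, other bacteria and airway parasites.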